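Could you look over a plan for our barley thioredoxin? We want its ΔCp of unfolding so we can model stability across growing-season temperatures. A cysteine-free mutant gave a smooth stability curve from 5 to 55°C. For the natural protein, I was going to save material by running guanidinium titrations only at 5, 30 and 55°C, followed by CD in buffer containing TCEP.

Add temperatures first. A three-parameter curve will pass through any three of them, even if one ΔG is misleading, and your mutant cannot vouch for the natural protein.

The precedent is wild-type E. coli RNase H, whose apparent ΔG flattens below 15°C despite TCEP, while its cysteine-free variant behaves normally. Fitting such points underestimates ΔCp. This is established in just one protein, so yours may deviate differently or not at all. Here is how to find out.

1. Titrate duplicates at 5, 12, 20, 30, 39, 47 and 55°C. Leave the cold samples at least overnight, and watch the warm ones for aggregation.
2. Withhold 5 and 12°C, and fit ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)] in kelvin. Ts marks peak stability, and ΔHs is the unfolding enthalpy at that peak.
3. Compare the withheld values with the extrapolation, allowing for uncertainty in both.
4. If they depart systematically, omit and report that range, checking that ΔCp settles as the cutoff rises. Otherwise restore them, because sound cold measurements greatly tighten the estimate.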